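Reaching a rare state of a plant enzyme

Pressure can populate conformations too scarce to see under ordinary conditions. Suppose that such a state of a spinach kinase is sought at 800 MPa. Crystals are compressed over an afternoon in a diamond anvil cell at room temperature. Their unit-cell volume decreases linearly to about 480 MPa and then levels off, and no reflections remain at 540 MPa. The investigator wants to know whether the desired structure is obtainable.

Such data can arise when compression outruns a slow, cooperative change in the lattice. On the proposed explanation, some molecules switch conformation while their neighbors do not, and long-range order is lost. The apparent ceiling may then reflect the compression schedule, and equilibrating at the target cannot be trusted to restore order.

The remedy to try is a long incubation well below the transition. Take a fresh crystal, stabilized in its pressure medium, to about two-thirds of the failure pressure. Here that is 360 MPa, comfortably on the linear part of the curve. Incubate it for 12–16 hours, retaining it even if the pattern fades somewhat. Verify the pressure, then ascend to 800 MPa, for which 50 MPa every 5–10 minutes is a plausible, unvalidated pace. Record data when pressure and cell dimensions are steady.

Whether this transfers between proteins is unestablished, so judge it by whether the incubated crystal diffracts beyond 540 MPa. If it does not, extend the incubation or shift its pressure with a new specimen. Unfolding or incompatible packing would probably defeat any such adjustment.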